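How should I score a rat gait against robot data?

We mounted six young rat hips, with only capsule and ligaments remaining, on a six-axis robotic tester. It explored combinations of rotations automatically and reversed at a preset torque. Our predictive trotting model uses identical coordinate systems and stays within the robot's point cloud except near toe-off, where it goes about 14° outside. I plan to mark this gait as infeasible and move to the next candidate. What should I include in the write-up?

I would hold off on calling it infeasible. A robot makes the stopping rule repeatable, but it still tells you only how far six particular hips moved under your chosen load. Live animals can go beyond such a cloud during routine locomotion, by amounts on the order of 20°. There is little evidence on the size, so verify it for rats before relying on it.

Your strongest test is a comparison with bone poses from trotting rats, ideally from biplanar fluoroscopy. Use the complete stride, because real motion may occupy one corner of the cloud and combine rotations differently.

With the data you already have, do the following.

First, separate the cloud by animal. List each limit together with the two accompanying rotations, and compare both endpoints and overall spans. Matching spans can disguise an offset.

Second, look at the robot's coverage and reversal torque around the toe-off pose, and at whether the mounting locked together bones that normally move. Raise the torque if the tissue allows, excluding runs that leave it lax or torn.

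Third, recompute your 14° as θ = arccos((trace(AᵀB) − 1)/2), where A is the toe-off rotation matrix and B is the closest one the robot visited. Subtracting Euler angles can mislead.

Fourth, remove each hip in turn and find how far it protrudes from the remaining five. That is your yardstick for θ. A fresh animal beats the maximum of n others with probability 1/(n + 1), or one in seven here, without any bias. An overly gentle preset affects every hip and will not show up this way.

Fifth, solve the model with your current bounds and with expanded ones, and present both.

If θ is similar to the between-rat differences, write, "The trot lies θ degrees outside our sampled range, which living joints can exceed. It is not ruled out, and confirming it requires in vivo kinematics." Save "infeasible" for bone penetration, dislocation, or a gap well beyond believable variation.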